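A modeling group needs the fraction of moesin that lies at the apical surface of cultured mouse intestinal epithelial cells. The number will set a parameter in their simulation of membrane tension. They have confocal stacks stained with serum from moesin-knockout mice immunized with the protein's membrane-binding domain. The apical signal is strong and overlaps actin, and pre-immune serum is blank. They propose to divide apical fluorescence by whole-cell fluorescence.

Begin with what generates the fluorescence. Moesin has two close paralogs, ezrin and radixin. The immunized mice expressed both, but tolerance can fail, so the serum may bind them.

Let T be moesin abundance, P the abundance of one paralog, and r the relative reactivity toward that paralog. In a simple linear model, background-corrected signal is proportional to T + rP, and moesin's share is

s = T/(T + rP).

If fractions a of moesin and b of the paralog are apical, the proposed measurement gives

F = (aT + brP)/(T + rP) = sa + (1 − s)b.

The simulation needs a. As T approaches zero, however, F approaches b even for weak cross-reactivity. Ezrin is abundant at the apical surface of intestinal epithelium, so the wrong answer would look entirely plausible. Actin overlap fits either protein, and pre-immune serum says nothing about antibodies induced by immunization. The group must establish that s is near one.

1. Above all, examine T and P in these exact mouse cultures. Blot them beside a moesin-rich tissue such as spleen, probing for all three proteins. Start with 2–8 ng of purified standards beside 25 µg of lysate, adjusting to bracket the signals.
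2. Assign the bands in tissue expressing the proteins together. Each should vanish in its own knockout.
3. Stain wild-type, moesin-null and paralog-null cells identically, or use verified knockdowns. Blots cannot supply r for fixed cells. Signal surviving moesin removal is not moesin, and its loss with a paralog identifies the source.
4. If the serum cross-reacts, adsorb it against purified paralog and revalidate. If moesin is undetectable, measure it in cells that express it, although a negative blot does not prove complete absence.

F should enter the simulation as a moesin parameter only after these checks pass.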